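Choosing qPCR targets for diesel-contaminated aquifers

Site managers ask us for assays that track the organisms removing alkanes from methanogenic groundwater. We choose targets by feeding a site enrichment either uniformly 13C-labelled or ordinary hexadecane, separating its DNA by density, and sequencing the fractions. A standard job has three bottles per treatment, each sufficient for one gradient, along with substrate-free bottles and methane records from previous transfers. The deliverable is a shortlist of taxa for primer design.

A shortlist drawn from bottles all opened on the customary day could omit the main degrader, leaving the client monitoring the wrong organisms. Cultures on fully labelled hexadecane can fall a month or two behind. Their DNA may then be scarcely labelled, and their differences from the controls may reflect growth stage.

1. Read the time to target conversion, T, from the old records, and quote up to twice that for incubation. Neither consistent records nor the small size of ordinary carbon isotope effects guarantees the pace on nearly pure 13C.
2. Wherever possible, follow methane and stop each treatment separately at the target. This matters most, because it makes the communities comparable. Calculate conversion as (bottle methane − substrate-free methane) / (12.25 × hexadecane added), all in moles.
3. Where dates must be set in advance, take one unlabelled bottle each at about 0.9T, T and 1.15T, and one labelled bottle each at about 1.05T, 1.4T and 1.7T. The labelled series is wider because its timing is less certain, and its first date covers an undelayed culture. Three replicates taken too early would all be of little use.
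4. Determine methane or residual hexadecane before each extraction, and assign controls by nearest conversion. Bottle age does not tell you how far degradation has gone.
5. Shortlist taxa enriched in heavy fractions over their assigned control. Flag any supported only by plateau bottles, since organisms living on the degraders' products also acquire label and would make misleading targets.
6. File the labelled timings and use them for that culture's next job. Our multipliers are planning estimates, and the delay is unexplained and rests on little evidence. Do not assume it for other substrate classes. Where a culture's two curves overlap, one harvest day is fine.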